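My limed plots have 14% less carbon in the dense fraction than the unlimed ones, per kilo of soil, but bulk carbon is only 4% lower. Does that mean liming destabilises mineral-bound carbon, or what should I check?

Not on its own. My first suspicion is that the limed soil lost more carbon during fractionation, especially if you rinsed the dense fraction repeatedly. If the dense fraction holds 80% of your carbon, a 14% drop is about 11% of the total, so with bulk down only 4%, around 7% has either turned up in the light fractions or gone missing.

The quickest check is to sum the carbon in all fractions, per kilo of starting soil, and divide by bulk carbon for each plot. Lower recovery in the limed plots points to the first two explanations below, while equal recovery points to the third.

- Carbon may have left in the liquids. Sodium polytungstate or iodide saturates the soil with sodium, so clay can disperse and organic matter dissolve once rinsing removes the salts. Higher pH may worsen this, though that needs testing on your soil. If mass recovery is also low or the rinses were cloudy, spin longer and recover the fines. Spinning won't recover dissolved carbon, so also measure that in the medium and rinses against a blank.
- Residual lime may be inflating bulk carbon. Polytungstate is usually acidic and can dissolve carbonate, so it would count in the bulk but not the fractions. Measure inorganic carbon and compare organic carbon throughout. This would mean the true bulk loss exceeds 4%.
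- Carbon may have shifted between fractions. Liming can increase plant inputs and change aggregation, so more light material could be masking a real dense fraction loss. Alternatively, the unlimed soil may have dispersed less completely, leaving debris in its pellet. Look under a microscope, then sonicate and float both again to see whether the gap closes.

Also check the confidence intervals, using plots as replicates, and compare clay contents. A 4% bulk difference is often within field variation.

If the gap survives, rerun three or four plots per treatment in one batch, drying the dense fraction unwashed. Check that the reagent is carbon-free, calculate the pool from the mass including salt, and tell the analyser operator about the residue. If the gap closes, rinsing was the likely cause. Run a 53 µm size separation alongside, drying down all the washings. A gap in both would support a real decline in mineral-associated carbon, although showing destabilisation rather than slower formation would take incubation or isotope evidence.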